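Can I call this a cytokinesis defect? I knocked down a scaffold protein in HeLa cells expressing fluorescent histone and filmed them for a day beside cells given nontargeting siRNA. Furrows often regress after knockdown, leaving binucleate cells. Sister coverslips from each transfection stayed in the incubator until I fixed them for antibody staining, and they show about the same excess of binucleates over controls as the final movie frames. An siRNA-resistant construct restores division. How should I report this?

A hasty answer would blame the microscope and send you off to repeat work you have already done. That worry applies when a defect has been seen only during filming. A knockdown can make cells more vulnerable to light or chamber conditions, so even controls filmed in exactly the same way can leave an artifact undetected.

Your sister coverslips settle the matter. Those cells became binucleate in the incubator, and the excess over controls was about as large as in the movies. Light used after fixation cannot have changed how they divided. You need no additional unfilmed groups.

Go ahead with the ordinary analysis. For each independent transfection, calculate the fraction of attempted divisions that end in furrow regression, and subtract the control fraction from the knockdown fraction. Report the mean difference with a confidence interval, treating transfections as the replicates. Show the fixed-cell counts and the rescue beside it. You can say that the knockdown impairs cytokinesis, and use the movies to describe when the furrow gives way.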